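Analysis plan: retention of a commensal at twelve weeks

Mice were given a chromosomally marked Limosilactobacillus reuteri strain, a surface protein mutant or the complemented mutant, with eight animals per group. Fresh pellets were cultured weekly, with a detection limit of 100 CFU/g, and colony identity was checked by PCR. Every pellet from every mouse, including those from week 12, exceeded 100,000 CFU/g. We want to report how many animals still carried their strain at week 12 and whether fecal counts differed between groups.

The usual approach reads colonization from fecal cultures, and its weakness is that a negative culture can be mistaken for loss. Bacteria may remain in part of the intestine for weeks without being detectably shed. When animals turn negative, deciding whether they still carry a strain requires plating separate gut segments at necropsy.

No animal turned negative here. All counts were more than a thousand times the detection limit, and the colonies were identified, so there is no apparent clearance to investigate. We will use the fecal data as usual.

1. Report all eight mice in each group as carriers at week 12.
2. Plot log10 CFU/g against time for each mouse, and give weekly group medians and ranges.
3. Compare week 12 counts with a Kruskal–Wallis test, followed by Dunn's tests adjusted for multiple comparisons. A nonsignificant difference between parent and complement will not be called equivalence.

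We will describe any differences as differences in fecal load. Neither question concerns where in the gut the strains live, so segment cultures are unnecessary.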